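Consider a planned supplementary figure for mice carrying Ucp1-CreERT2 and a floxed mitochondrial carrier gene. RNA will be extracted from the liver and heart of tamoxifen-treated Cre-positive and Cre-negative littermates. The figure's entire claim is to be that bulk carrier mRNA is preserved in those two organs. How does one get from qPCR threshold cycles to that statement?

Product roughly doubles each cycle, so starting template is proportional to 2^(−Ct). Dividing by a stable reference gene, then by the Cre-negative value, gives relative expression of 2^(−ΔΔCt). This describes only the organ extracted. That limit matters for claims of tissue specificity or whole-body causation, since this driver can yield Ai9 signal in the easily omitted choroid plexus. Here the claim covers just bulk liver and heart mRNA, both measured directly. Proceed without a reporter cross, and report preservation if each ratio is near one with a confidence interval excluding a meaningful drop.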